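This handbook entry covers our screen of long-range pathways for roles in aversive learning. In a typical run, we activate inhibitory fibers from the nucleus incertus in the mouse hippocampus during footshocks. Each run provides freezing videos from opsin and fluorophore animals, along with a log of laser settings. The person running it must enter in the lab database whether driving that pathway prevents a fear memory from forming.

The usual screen counts low laser-off freezing as a hit, which confuses failed learning with memory that needs the manipulation for retrieval. These fibers inhibit somatostatin interneurons, probably changing which principal cells store the experience. Activating them again can reveal the fear.

1. Before training, record three minutes unlit and three lit. Also prepare opsin animals shocked without light. Evoked freezing in either check suggests a direct effect on behavior.
2. Roughly 24 hours after training, schedule tethered, shock-free sessions in both a distinctly novel context and the training context. Never omit either, because this pathway can evoke fear in new surroundings, while other manipulations may need the original ones.
3. Counterbalance the contexts, and run the laser-off test of natural recall last or counterbalance it too. Earlier sessions can influence later ones.
4. Begin each session with two unlit minutes so that generalized freezing can fade.
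5. Illuminate for three minutes using the logged fibers, wavelength, power, and pulse pattern. This is the decisive step, because it recreates the training state.
6. End with two unlit minutes to confirm reversal.
7. Subtract initial from illuminated percent freezing for every mouse and context. Compare with identically shocked and illuminated fluorophore animals to account for light alone. Graph 30-second bins, since any onset should take about a minute or less.
8. Enter "fear stored, natural retrieval poor" when low natural recall accompanies a reversible, pairing-dependent rise in either context. Do not infer contextual memory, because activation may itself be the cue.
9. Flag recovery limited to the training context as probably requiring both state and place. Treat flat results there carefully, because natural recall can obscure a rise or be disturbed by the manipulation.
10. Enter "consistent with impaired formation or consolidation" only when every test shows poor recall, the manipulation is verified, and controls learned. Findings vary between labs and cell types, so validate this procedure for each pathway.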